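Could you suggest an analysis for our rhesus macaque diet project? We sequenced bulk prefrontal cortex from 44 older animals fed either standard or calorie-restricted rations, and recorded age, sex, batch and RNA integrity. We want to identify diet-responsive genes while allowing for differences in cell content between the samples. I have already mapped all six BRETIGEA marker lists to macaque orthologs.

The usual move is to turn every list into a covariate, but that yields scores whether or not the genes track a common abundance. In aged human cortex, the oligodendrocyte progenitor (OPC) list is incoherent and its estimates are unstable. That may not carry over to macaques, so treat the other five types as a provisional set and test all six.

1. Correlate each type's 100 highest-ranked markers pairwise across animals and take the median Pearson coefficient. Around 0.1 argues against a type, and roughly 0.4 or more supports it. Neither is a firm threshold.
2. Estimate abundance 100 times, randomly choosing 50 of the leading 500 markers each time, or 25 of 250 for OPCs. Correlate the estimates between draws.
3. Remove types that do poorly on both counts. Keep OPCs if they hold up in your animals.
4. Calculate SVD scores for the survivors with BRETIGEA. Model expression on diet, those scores and your four recorded covariates together, without regressing anything out beforehand.

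Finally, refit without the scores to see which diet effects depend on composition.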